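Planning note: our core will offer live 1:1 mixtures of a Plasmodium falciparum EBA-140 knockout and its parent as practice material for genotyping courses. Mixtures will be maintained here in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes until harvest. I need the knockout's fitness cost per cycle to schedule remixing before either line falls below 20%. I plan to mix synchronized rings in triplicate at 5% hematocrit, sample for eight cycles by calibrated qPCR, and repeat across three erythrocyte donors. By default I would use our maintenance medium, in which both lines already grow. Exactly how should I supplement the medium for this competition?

I need this fitness cost to predict drift in our own mixtures, so I should ask what could make the competition behave differently from routine culture. EBA-140 binds glycophorin C, and the cost of losing it depends on how well other invasion pathways compensate. Serum and AlbuMAX can support different growth, so a cost measured in AlbuMAX might not hold in serum or in a patient. But our mixtures will stay in AlbuMAX until harvest. Any effect of that medium belongs in my estimate, and adding serum would make it less relevant. Both lines already grow in it, so I have no nutritional defect to rescue.

Erythrocyte variation seems a more plausible source of a bad schedule, since receptor abundance differs between donors. Repeating across three donors will give me a working view of that spread. Unequal amplification could distort the ratio, but the qPCR is calibrated, and a constant bias would shift the intercept of the log ratio without changing its slope. Differences in stage could also affect genome counts, although starting with synchronized rings and fitting across eight cycles should keep such fluctuations from dominating the trend. At 5% hematocrit, overgrowth could exhaust the medium, which ordinary feeding and splitting prevent.

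Is eight cycles long enough? Moving from 1:1 to 1:4 changes the natural log ratio by about 1.39. A 10% disadvantage per cycle would get there in about thirteen cycles and would already bring the knockout down to 30% by cycle eight, which is easy to measure. A cost too small to detect would leave a long remixing interval anyway.

I see little risk of the default medium misleading me for this purpose. I will use RPMI with 0.5% AlbuMAX II and O-positive erythrocytes, with hypoxanthine, buffer and any other routine components exactly as in our maintenance recipe, and add nothing further.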